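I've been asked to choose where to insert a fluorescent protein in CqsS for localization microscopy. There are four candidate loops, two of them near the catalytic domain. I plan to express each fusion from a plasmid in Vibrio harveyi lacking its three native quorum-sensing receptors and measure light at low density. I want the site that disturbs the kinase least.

Calling every dark fusion "fully functional" could leave me imaging a badly weakened kinase. The point mutants H324A and S374A repress completely in this setup, yet reproducibly give much fainter autophosphorylation bands than wild type (their rates are unmeasured). An insertion might hide the same way.

So I'll use light to eliminate dead fusions, then purify the rest and incubate them with [γ-32P]ATP beside equal amounts of untagged CqsS. Any that label poorly go down as impaired in vitro. I'll pick the repressing fusion whose band comes closest to the untagged protein's.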